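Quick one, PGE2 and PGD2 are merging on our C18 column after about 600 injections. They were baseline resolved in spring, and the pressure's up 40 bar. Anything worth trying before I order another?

Yes, change the guard cartridge and inline filter, then wash the column. Rising pressure with lost resolution after 600 injections most likely means a fouled inlet, so it's worth an hour or two, but I'd order a spare now.

Inject a standard after changing the guard, as that alone may fix it. Otherwise, disconnect from the MS and flush with about 20 column volumes each of 10% acetonitrile, pure acetonitrile and isopropanol, slowing the flow for isopropanol. Return through acetonitrile and re-equilibrate. Backflush only if the manufacturer allows it, since some small-particle columns don't tolerate it.

Make fresh mobile phase too, because a drift in pH shifts these acids. If the peaks are still sharp but have moved, suspect the mobile phase or pump. If all the early peaks are broad, check the fittings and make sure your injection solvent is no stronger than about 50% methanol. Splitting or tailing that survives the wash usually means a void or permanent fouling, and the column is finished.

A shallower gradient through the prostaglandin window and a smaller injection may get you through an urgent batch. Don't quantify them while merged, though, as they share their main transitions. Spinning reconstituted extracts hard before injection will help the next column last longer.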